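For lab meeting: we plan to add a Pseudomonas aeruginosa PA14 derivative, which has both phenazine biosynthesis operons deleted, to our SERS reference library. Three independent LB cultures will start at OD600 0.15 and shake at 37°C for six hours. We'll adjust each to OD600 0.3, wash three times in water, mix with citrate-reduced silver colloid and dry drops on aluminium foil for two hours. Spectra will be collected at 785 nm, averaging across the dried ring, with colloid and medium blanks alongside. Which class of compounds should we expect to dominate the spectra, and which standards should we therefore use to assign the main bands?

SERS reports mainly on molecules that adsorb to the metal or lie within a few nanometres of it, so the dominant compounds need not be the most abundant ones in the cell. In wild-type PA14, pyocyanin is a strong candidate because its absorption gives additional resonance enhancement near 785 nm. Deleting both biosynthesis operons removes it and the other phenazines, so their standards cannot explain this strain's main bands.

The deletion could also shift production of other secreted compounds, including quinolones and siderophores. However, three washes remove most of the soluble extracellular pool, LB is not strongly iron-limiting, and these compounds lack pyocyanin's resonance advantage at this wavelength. Envelope proteins, lipids and polysaccharides remain abundant, but they generally compete poorly for citrate-coated silver, whose negative charge also discourages close contact with the cell surface. Residual LB and citrate can give bands, but washing reduces the former and the blanks help identify both.

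The preparation itself changes the cells in a way that neither blank reproduces. Transfer from rich medium to water starves living bacteria, prompting RNA and nucleotide breakdown and the release of purines. This continues after the final wash and while the drop remains wet, so the products accumulate beside the colloid. Purines bind silver strongly through their ring nitrogens and give intense spectra at low concentrations. Their release does not require phenazines, and averaging across the ring reduces spatial variation without changing which compounds adsorb best.

The expected features are therefore ring-breathing bands near 725–740 cm⁻¹ for adenine and hypoxanthine and near 650–670 cm⁻¹ for guanine and xanthine, with further bands around 1320–1460 cm⁻¹. Their proportions depend on the strain's purine metabolism and cannot be fixed in advance.

Purine degradation products are very likely to dominate, and the main risk is misassigning them to the cell wall. The appropriate standards are adenine, hypoxanthine, xanthine, guanine, uric acid and AMP, measured with the same colloid and drying procedure.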